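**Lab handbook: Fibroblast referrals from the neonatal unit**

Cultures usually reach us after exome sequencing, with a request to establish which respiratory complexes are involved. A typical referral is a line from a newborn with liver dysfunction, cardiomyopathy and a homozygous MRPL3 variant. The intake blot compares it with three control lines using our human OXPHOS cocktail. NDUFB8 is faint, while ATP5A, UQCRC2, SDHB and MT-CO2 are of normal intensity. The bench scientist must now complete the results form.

MRPL3 encodes a mitoribosomal protein, and MT-CO2 is the only complex IV marker here. Limited evidence shows that it can stay normal despite deficiency in such cells.

1. Measure respiratory enzyme activities, because complex IV activity below the reference range establishes deficiency regardless of MT-CO2.
2. Blot COX4 separately, because it can reveal the loss but runs near NDUFB8.
3. Require normal activity and several normal subunits before entering "unaffected," because one band can conceal combined deficiency.
4. Never downgrade the variant for preserved MT-CO2, because this occurs even in lethal disease.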